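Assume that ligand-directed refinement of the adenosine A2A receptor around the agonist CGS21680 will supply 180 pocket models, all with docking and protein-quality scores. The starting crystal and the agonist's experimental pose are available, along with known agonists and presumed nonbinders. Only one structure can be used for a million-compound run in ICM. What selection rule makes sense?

Refinement produces a pair, a pose L and a pocket P. Crystal agreement is a property of L. Screening removes that ligand, so binder recovery, R(P), depends on the pocket and the compounds tested. In A2A with ICM the two diverge: some crystal-like poses leave pockets poorer than the crystal, and some different poses leave better ones.

Hence R must be measured. Since that is costly, restrict attention to the best 25 by S = (normalized docking score + normalized quality score) / 2, with both oriented alike. Remove redundancy by listing contacts by residue and type. Models with a and b contacts, sharing c, lie at distance 1 − c/(a + b − c). Cluster at about 0.6.

Measure R for the crystal and each cluster's best scorer, singletons too, using the best of three dockings per compound. This selects better models than S alone.

A pose filter might still do as well, and the largest observed R includes luck. Therefore, choose among a few filter-passing models, and separately among equally many failing representatives, on half the compounds. Compare both winners and the crystal on the other half with bootstrap errors. Use a winning crystal. Otherwise, retain the filter unless a failing model wins beyond error, and then work from the representatives.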